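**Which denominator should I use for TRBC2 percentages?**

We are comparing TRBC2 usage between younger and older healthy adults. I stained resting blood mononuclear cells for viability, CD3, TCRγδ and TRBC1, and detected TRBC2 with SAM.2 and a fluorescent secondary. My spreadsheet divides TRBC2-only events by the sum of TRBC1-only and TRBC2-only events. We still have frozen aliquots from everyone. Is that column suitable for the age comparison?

**Best answer:** Look at how many cells stained for neither chain before using it. SAM.2 can leave genuine TRBC2+ cells too dim to count. With indirect staining, the loss may be slight or exceed a third, and its variation between donors can pass for biology.

Your formula drops those cells from both numerator and denominator, which leaves bias. Imagine 35 TRBC1+ and 65 TRBC2+ cells. If you detect only 45 of the latter, you get 45/80, or 56%, instead of 65%.

1. Co-stain several healthy donors with anti-TRBC2, directly conjugated JOVI.1 for TRBC1, CD3, TCRγδ and a viability dye. Make sure the secondary binds only its intended primary and that the other antibodies do not weaken JOVI.1.
2. Gate live, single CD3+TCRγδ− lymphocytes and plot one chain against the other.
3. Look for two distinct clusters, roughly 1–2% double positives and no more than about 3% double negatives. The TRBC2+ and TRBC1-negative percentages should agree within a few points. A fluorescence-minus-one control cannot reveal missed positives.
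4. If double negatives are plentiful despite clean TRBC1 staining, suspect the TRBC2 reagent. Try JX1.1 or KFNM on your spare aliquots and repeat the checks.
5. Once the stain passes, report 100 × TRBC2+ cells / all αβ T cells, keeping double negatives in the denominator.

If no stain passes, your healthy, resting cells allow a fallback, provided TRBC1 gives two clean peaks. Place the threshold in the valley and calculate 100 × TRBC1-negative αβ T cells / all αβ T cells. Label this as inferred. It omits double positives, is inflated by missed TRBC1+ cells or stray γδ cells, and is unsafe for malignant or recently activated cells.

Evidence on these clones is limited and laboratories report mixed results, so let your own co-stain decide which you use.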